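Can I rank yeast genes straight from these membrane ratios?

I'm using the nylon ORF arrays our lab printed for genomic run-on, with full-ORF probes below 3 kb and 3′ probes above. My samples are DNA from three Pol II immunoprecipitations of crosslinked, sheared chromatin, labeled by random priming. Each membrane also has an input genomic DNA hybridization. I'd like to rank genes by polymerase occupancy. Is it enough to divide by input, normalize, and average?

Signals like yours arise when crosslinking fixes polymerases in place and an antibody collects the DNA they were sitting on. Label is added afterward, to purified DNA, so no polymerase has to transcribe anything for a spot to appear.

That matters because these same membranes do need extra care when the sample is run-on RNA. There, labeling is skewed toward 3′ ends, and signal decreases with ORF length more sharply than Pol II occupancy does, despite division by genomic DNA. Anyone ranking genes from such RNA should fit length curves for run-on and ChIP within each probe design and subtract the difference, since mending the 3 kb step alone still favors short genes.

Your samples never went through a run-on reaction. They are ChIP, the very measurement that serves as the reference for that correction. So yes, divide by the matching input, normalize, average, and rank, with your usual background and replicate checks. Don't flatten a slight length trend if you see one. Call the result occupancy, because it includes inactive polymerases.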